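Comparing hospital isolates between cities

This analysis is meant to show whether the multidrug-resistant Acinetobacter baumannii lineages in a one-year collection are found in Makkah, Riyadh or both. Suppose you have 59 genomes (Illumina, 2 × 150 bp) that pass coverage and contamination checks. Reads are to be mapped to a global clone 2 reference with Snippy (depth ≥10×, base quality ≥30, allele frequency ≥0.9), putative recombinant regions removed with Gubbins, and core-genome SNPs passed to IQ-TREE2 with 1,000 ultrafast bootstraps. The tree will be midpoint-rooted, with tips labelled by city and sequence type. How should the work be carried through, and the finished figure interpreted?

Let's start with what differs between our isolates and the reference. Those outside global clone 2 will map less completely, and that error won't cancel if one city has more of them. To change our answer, though, it would have to put isolates in the wrong lineage. Within this species, most core genes still map, and major lineages differ by thousands of SNPs, so we might distort branch lengths but are unlikely to change membership.

Gubbins also works best within a lineage, so deep branches and the midpoint root may be unreliable in a mixed collection. Our question depends on neither. Sampling matters more for absences: with roughly 30 isolates per city, we would miss a lineage at 5% frequency about one time in five.

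So we proceed as planned. We check each genome's aligned fraction, give Gubbins the cleaned full-length alignment, and pass its filtered SNPs to IQ-TREE2 with constant-site counts or ascertainment correction. We call sequence types from assemblies using one stated scheme, preferably Pasteur, and look for ultrafast bootstrap support of at least 95%. A supported clade of one sequence type with tips from Makkah and Riyadh shows that the lineage occurs in both. A single-city clade means that we detected it only there in this collection. We report counts by city for each lineage, treat the root as a display choice, and do not take sharing alone as evidence of direct transmission or its direction.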